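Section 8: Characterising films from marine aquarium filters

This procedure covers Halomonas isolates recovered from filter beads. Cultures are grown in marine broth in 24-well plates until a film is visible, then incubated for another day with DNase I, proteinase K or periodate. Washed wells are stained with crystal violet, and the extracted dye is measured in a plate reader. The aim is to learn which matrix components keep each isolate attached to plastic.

The usual approach scores each reagent by how much stain it removes, which assumes that dye binding per unit biomass stays constant. Yet protease and periodate can increase staining, possibly by opening up a layer without detaching it. Evidence for that mechanism is thin, and these reagents do disperse many biofilms, so establish the response of each isolate.

1. Assess the likely scaffold. Use cation exchange resin to extract matrix from biofilm and planktonic cells at equal density, and read fluorescence near 280 nm excitation and 370 nm emission. Comparable intensities suggest ordinary surface protein, so protease may leave staining unchanged or raise it.

2. Retain the DNase treatment in marine broth. Age and salinity alone are poor reasons to omit it. Even two-day films of lactic acid bacteria may depend on extracellular DNA, and DNase can reduce staining in salty spent medium.

3. Follow accumulation over time, and stain spare wells when reagents go in. A day's treatment of a growing film tests further development along with removal.

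4. Reproduce every buffer ingredient in the controls, and prepare cell-free blanks. Additives such as SDS can bind crystal violet and mimic a reagent effect.

5. Take photographs before extracting the dye, because absorbance alone hides any spreading of the layer.

6. Compute R = (treated − its blank)/(buffer control − its blank), using a two-sided test so that increases are detected. A decrease supports a role for the target in building or holding biomass. An increase shows neither that cells multiplied nor that the target is missing. No change is inconclusive until reagent activity in spent marine broth is confirmed.

7. Follow any increase with confocal biovolume or attached cell counts. Darker wells without extra biomass indicate changed dye binding. Extra biomass indicates growth or better survival of washing.

8. Record the timing and medium, because dosing at inoculation or briefly treating washed films may give different answers.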